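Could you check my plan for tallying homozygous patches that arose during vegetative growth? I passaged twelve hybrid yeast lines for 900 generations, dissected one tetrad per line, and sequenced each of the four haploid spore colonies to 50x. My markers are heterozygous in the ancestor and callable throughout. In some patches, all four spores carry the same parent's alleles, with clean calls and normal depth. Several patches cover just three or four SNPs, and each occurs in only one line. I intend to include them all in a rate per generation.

Go ahead and include them. Patches with few SNPs are doubtful when they are called from diploid reads, where errors shared by neighboring markers can make a heterozygous stretch look homozygous. Your genotypes come from all four haploid products of a meiosis. Each spore has only one allele to detect, and a site that was still heterozygous would segregate 2:2, or occasionally 3:1 after meiotic conversion. Your 4:0 patterns already supply the evidence used to confirm a short tract, so a ten-SNP minimum would only discard supported results.

1. Join consecutive markers that segregate 4:0 for the same parent into tracts.
2. Record each tract's minimum span from its outermost markers and its maximum span from the flanking markers that still segregate.
3. Divide the total number of tracts by 12 × 900, or 10,800 line-generations.
4. Estimate the uncertainty from the variation among lines.

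Describe the result as detectable tracts per genome per generation, since changes that fall between markers are invisible and one tract need not represent one repair event.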